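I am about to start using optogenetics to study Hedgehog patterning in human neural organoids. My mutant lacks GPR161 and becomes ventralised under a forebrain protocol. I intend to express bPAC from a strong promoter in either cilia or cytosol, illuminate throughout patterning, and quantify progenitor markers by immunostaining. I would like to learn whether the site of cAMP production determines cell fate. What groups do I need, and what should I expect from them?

Expect both illuminated lines to lose ventral progenitors. Although zebrafish and cell culture work suggests that only ciliary cAMP inhibits Hedgehog, prolonged elevation dorsalises these organoids from either site. Your cytosolic line is thus an active treatment until proved otherwise at your dose and duration.

Pilot continuous 500 nM forskolin, and take rescue as a reason to anticipate a cytosolic effect. Then grow six groups: parent, ciliary and cytosolic, each lit and dark. Use bPAC(F198Y) to limit dark activity, work under 660 nm light, and begin with 100 ms pulses of 470 nm light every two minutes.

Score NKX2.1 and NKX2.2 separately from PAX6. For each construct, subtract the lit ventral fraction from the dark one, then estimate the construct-by-light interaction with a confidence interval. That comparison addresses location, whereas ciliary rescue by itself shows only sufficiency.

If both lines respond, step down the light or expression while measuring cAMP in both compartments. Sustained production may overwhelm compartmentalisation, but that explanation is untested, and the available evidence is too slight to establish equal potency.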